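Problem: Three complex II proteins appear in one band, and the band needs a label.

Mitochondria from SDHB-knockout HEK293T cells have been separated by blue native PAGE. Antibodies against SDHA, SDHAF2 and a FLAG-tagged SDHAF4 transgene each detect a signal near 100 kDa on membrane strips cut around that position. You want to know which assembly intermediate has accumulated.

Likely explanation: The band is probably SDHA–SDHAF2, perhaps with free SDHA, overlapping an independent SDHAF4 oligomer. The three masses total about 100 kDa, but small, disordered SDHAF4 can make its complexes migrate near 150 kDa. It also forms a ladder by itself, with a rung near 100 kDa.

Remedy: The purified standards matter most.

1. Include free subunits, self-oligomers, both SDHA pairs and the ternary complex as possibilities.
2. Titrate each pure protein on native and denaturing gels. Suspect self-oligomers if SDS reduces a ladder to one band.
3. Prepare SDHA–SDHAF2, SDHA–SDHAF4 and SDHA–SDHAF2–SDHAF4, verify each, and load them beside the mitochondria instead of relying on commercial markers. Hold the ternary complex at 4 °C, because it sheds SDHAF2 overnight at 25 °C.
4. Repeat all three blots on uncut membranes, since strips hide both the ladder and the upper band. Compare the FLAG pattern with pure SDHAF4, and discount complexes whose standards miss your band.
5. Add knockout and rescue lines. If the FLAG signal remains at 100 kDa without SDHA, it probably does not represent an SDHA complex. Compare transgene expression with the endogenous level, as overexpression may create the ladder.
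6. Immunoprecipitate SDHA from each line. Expect strong SDHAF4 recovery to accompany the 150 kDa band.

Reporting: Depict contact only when the gel and the pull-down support it. Otherwise draw SDHAF4 apart, and flag the assignment as inferred. Co-migration cannot exclude extra partners.

Cautions: Laboratories disagree, and some place all three SDHA complexes below 100 kDa, so confirm the positions in your gel system. Ladders at natural SDHAF4 levels remain an inference. If you extend the work to membrane subunits such as SDHC or SDHD, reproduce the sample's detergent and lipid, or spike in the standard, before eliminating a candidate. Those effects are untested for soluble SDHA complexes.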